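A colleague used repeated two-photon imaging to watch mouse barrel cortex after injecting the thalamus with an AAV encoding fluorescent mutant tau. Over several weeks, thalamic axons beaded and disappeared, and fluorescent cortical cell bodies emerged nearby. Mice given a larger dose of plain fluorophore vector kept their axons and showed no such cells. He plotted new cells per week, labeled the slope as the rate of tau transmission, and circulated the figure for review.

A reporter that stays inside a healthy projection can appear in target neurons once that projection degenerates. His control therefore offers no reason to prefer tau transmission, despite its larger dose. A leading alternative is that the fragmenting axons released AAV, and cortical neurons began making fluorescent tau. Imaging would show the same order of events.

He should above all add mice receiving a second-color reporter together with the damaging tau dose. These should match reporter-only mice in capsid, promoter, imaging schedule and total particles. He should also include a subtoxic tau dose, check thalamocortical terminals with a selective marker, and calculate thalamic survival as 100 × injected-side count / opposite-side count.

Cortical reporter seen only with degeneration would mark the spread as nonspecific. Tau alone, despite axon loss and sensitive reporter detection, would support his interpretation. Vector release rests on indirect evidence, so he should finish by seeking transgene RNA in sections and vector genomes in isolated cortical cells.

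The present figure should be labeled as tau-positive cells after degeneration, with protein and vector transfer both left open.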